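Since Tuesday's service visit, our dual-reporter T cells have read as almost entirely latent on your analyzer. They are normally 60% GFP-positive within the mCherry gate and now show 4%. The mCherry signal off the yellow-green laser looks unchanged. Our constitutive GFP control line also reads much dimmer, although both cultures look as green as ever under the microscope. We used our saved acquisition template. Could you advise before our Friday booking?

This is almost certainly a GFP detection problem on our analyzer. Your constitutive control has dimmed too, and both cultures still look green, so please keep the cells going and set aside the latency values collected since Tuesday.

There are three likely causes, in this order:

- The saved settings may no longer match the instrument. Servicing can change the detector baseline or configuration, leaving an old template with the wrong gain or channel assignment. A fresh experiment with the GFP voltage reset on your controls should fix that.

- A filter or mirror may have been swapped or left unseated. We should confirm that the GFP detector has its usual bandpass, typically 530/30 or similar, and the correct dichroic.

- The 488 nm laser may be weak, misaligned or mistimed, which could spare mCherry because it uses a different laser. Changed scatter would support this, since scatter usually comes from the blue laser. Power or alignment faults would need the engineer back.

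The quickest test is for us to run QC beads and compare them with the pre-service record at the same voltages. If all blue-excited channels are dim or broad, it's the laser. If only GFP is low, it's that detector or its optics. If the beads look normal, your template is the likely culprit.

Could you bring untransduced cells and your GFP line for 20 minutes before Friday, along with a pre-service data file? We can then compare the old template with a fresh experiment. Look for the original separation between negative and positive cells, because raising the voltage can brighten both without recovering dim GFP cells. Once that is restored, redo compensation with single-color controls and confirm that your reporter reads near 60%.

If it isn't resolved by Friday, use another analyzer with 488 and 561 nm lasers. For a time point that can't move, fix samples and controls in 2% methanol-free formaldehyde for 20 to 30 minutes, wash, and refrigerate in the dark for up to a few days.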